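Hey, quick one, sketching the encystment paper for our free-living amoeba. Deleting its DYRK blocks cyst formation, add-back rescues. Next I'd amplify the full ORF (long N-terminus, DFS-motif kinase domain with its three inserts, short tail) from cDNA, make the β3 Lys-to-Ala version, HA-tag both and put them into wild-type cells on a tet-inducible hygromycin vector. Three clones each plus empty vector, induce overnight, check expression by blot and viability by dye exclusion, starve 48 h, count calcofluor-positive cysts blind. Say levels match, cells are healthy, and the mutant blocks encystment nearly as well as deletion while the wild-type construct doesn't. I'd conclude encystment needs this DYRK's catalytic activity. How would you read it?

The deletion and add-back already tell us that encystment needs this protein, so we should ask what the mutant adds about catalysis. General toxicity is an unlikely explanation if the cells are healthy. Empty vector covers induction and selection, and the matched wild-type construct argues against the tag or simple overexpression causing the block.

The difficulty is that these cells still contain their own active DYRK. To stop encystment, the mutant has to interfere with something. It might displace the native kinase from its substrates, which would fit our conclusion. But it might instead hold on to partners that the active enzyme releases, including ones other encystment proteins need. The wild-type construct cannot control for trapping peculiar to the mutant, and resemblance to the deletion is weak evidence when many different failures all give fewer cysts.

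That matters here because we retain a long N-terminus and three inserts, all possible binding surfaces. DYRKs also generally mature by autophosphorylating an activation-loop tyrosine, so the lysine mutant could present those surfaces on an immature kinase domain. An excess of it might poison a complex even if the native protein's essential job were scaffolding.

We might also question whether a DFS kinase is active at all. That substitution for DFG does not by itself make a pseudokinase, and the β3 lysine remains a sensible target. Still, with this unusual domain, we have not established either wild-type activity or its loss in the mutant.

I would read the result as dominant interference, suggestive of a catalytic requirement, but I am fairly sure it cannot establish one. We should make two changes: express both constructs in the existing deletion strain at near-native levels, and compare their kinase activities after HA immunoprecipitation. If the active wild type rescues while a stable, inactive mutant does not, the risk of wrongly attributing the phenotype to catalysis becomes much smaller.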